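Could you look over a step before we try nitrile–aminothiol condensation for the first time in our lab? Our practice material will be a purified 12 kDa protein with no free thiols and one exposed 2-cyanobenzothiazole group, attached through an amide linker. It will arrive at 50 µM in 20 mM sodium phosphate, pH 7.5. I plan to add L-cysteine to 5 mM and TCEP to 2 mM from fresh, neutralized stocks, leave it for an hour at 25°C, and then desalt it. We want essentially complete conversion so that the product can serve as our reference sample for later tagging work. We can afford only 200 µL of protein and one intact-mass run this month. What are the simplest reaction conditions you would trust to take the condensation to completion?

I'll start with whether an hour is enough. Cysteine at 5 mM over protein at 0.05 mM is a hundredfold excess. With a typical rate constant near 10 per molar per second, the pseudo-first-order rate is 10 × 0.005 = 0.05 per second, giving a half-life of 0.693/0.05, or about 14 seconds. Even a tenfold slower reaction gets 3600/140, or roughly 26 half-lives.

Could the reaction be slower still here? The group is exposed, and an amide linker is compatible with this chemistry. At pH 7.5 there is enough thiolate, and phosphate doesn't compete. Acidic cysteine or TCEP hydrochloride could strain a 20 mM buffer, but your stocks are neutralized. Fresh cysteine with TCEP should stay reduced, and there are no free protein thiols to interfere.

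That last fact makes me pause, though, because having no free thiols doesn't mean having no disulfides. If this protein has any, 2 mM TCEP could open them. You could then get complete condensation on a reduced or scrambled protein, a poor reference. Each opened bond adds only 2 Da, easily overlooked at 12 kDa, and scrambling adds nothing.

Do I need the TCEP, then? Fresh cysteine oxidizes far too slowly to exhaust this excess within minutes. Cysteine itself can exchange with disulfides, so a lower dose and shorter exposure also help. At 1 mM, the rate is 10 × 0.001 = 0.01 per second and the half-life is 0.693/0.01, about 69 seconds. Thirty minutes gives 1800/69, again about 26 half-lives, leaving room for a severalfold slower reaction.

I would omit TCEP, use 1 mM fresh, neutralized cysteine for thirty minutes at 25°C, and desalt promptly. I am fairly confident of essentially complete conversion, provided the nitrile arrives intact. Spend the mass run on that product, expecting cysteine added and ammonia lost: 121 − 17 = 104 Da above the starting conjugate.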